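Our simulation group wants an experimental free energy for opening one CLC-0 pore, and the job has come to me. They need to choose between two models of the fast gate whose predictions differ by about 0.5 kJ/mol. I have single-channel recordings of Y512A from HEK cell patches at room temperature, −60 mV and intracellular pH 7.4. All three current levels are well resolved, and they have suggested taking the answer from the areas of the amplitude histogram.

The energy is ΔG = −RT ln[Po/(1−Po)], so everything depends on Po describing the fast gate alone. A histogram pools all zero-current time, and Y512A often shuts both pores through its slow gate. If slow closures fill 10% of the time, a true Po of 0.6 reads as 0.54. That shifts ΔG by about 0.6 kJ/mol, enough to choose the wrong model. Cutting out conspicuous gaps will not suffice, since some slow closures are under 200 ms and resemble long fast ones.

1. I will view a copy filtered at 5 Hz to see the slow closures, and idealize a separate 100 Hz copy into three levels.
2. I will plot cumulative zero-current dwells semilogarithmically and fit the early linear part for τ₀, which should be around 10 ms.
3. I will remove each zero-current event beyond 5τ₀, about 50 ms, taking out its entire duration and both adjoining transitions. This is the step that matters most, and it costs under 1% of true fast closures.
4. From the retained level times, I will obtain Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂) and convert it to ΔG.
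5. I will compare the occupancies with (1−Po)², 2Po(1−Po) and Po². Using transition counts, I will also check that the opening rate α = (N₀₁ + N₁₂)/(2T₀ + T₁) agrees with N₁₂/T₁ and 1/(2τ₀). Failure would call for fitting explicit inactivated states.
6. I will recalculate ΔG with cutoffs between 4τ₀ and 10τ₀, and send that range with the fraction of time removed.

No cutoff catches slow closures as short as fast ones. If my range spans both predictions, I will say that these records cannot decide, and ask whether we could simulate and record the much cleaner C212S instead.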